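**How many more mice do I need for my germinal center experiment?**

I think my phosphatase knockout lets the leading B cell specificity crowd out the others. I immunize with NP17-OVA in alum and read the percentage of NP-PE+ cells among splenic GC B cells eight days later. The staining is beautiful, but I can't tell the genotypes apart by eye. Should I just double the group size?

The balance between NP-specific and OVA-specific GC cells depends on how many NP groups each OVA carries. At around three, OVA tends to win. At around nine, NP wins but OVA keeps a decent share. By seventeen, expect hardly any OVA binders, so your knockout has almost nobody left to crowd out. Extra mice won't create that missing room.

Spend them on two lighter conjugates instead. Try batches near NP3 and NP9 in wild-type animals first, because the nominal loading doesn't guarantee the biology. You want opposite winners and a visible loser each time.

Then add an OVA probe. Mix singly biotinylated OVA with streptavidin-PE at a 4.1:1 molar ratio for two hours on ice, and use it fresh in a separate tube from NP-PE. Compare genotypes on each mouse's OVA:NP ratio after NP3 and NP:OVA ratio after NP9. Your hypothesis predicts that both go up.

Support for this design is narrow, resting on one gene at day 8, so treat that reversal as your own check. If it holds, use B cell-specific deletion to ask whether the effect is intrinsic.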